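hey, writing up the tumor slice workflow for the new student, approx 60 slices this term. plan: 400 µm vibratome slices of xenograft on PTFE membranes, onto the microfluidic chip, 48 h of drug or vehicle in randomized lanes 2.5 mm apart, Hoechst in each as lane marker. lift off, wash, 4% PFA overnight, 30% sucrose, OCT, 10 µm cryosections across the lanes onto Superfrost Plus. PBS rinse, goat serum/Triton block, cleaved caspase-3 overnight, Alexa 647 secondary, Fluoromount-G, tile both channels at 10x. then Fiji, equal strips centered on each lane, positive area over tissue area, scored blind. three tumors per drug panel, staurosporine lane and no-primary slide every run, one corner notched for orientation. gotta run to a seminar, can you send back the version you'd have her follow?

I traced what could leave her with a convincing staurosporine lane, a clean no-primary slide and misleading drug scores. Spread between lanes seems a modest concern, because 2.5 mm is generous relative to the slice thickness and lane order is randomized. Cutting injury and hypoxia will cause some apoptosis, but vehicle lanes share that background. Autofluorescence is low in the far red, and the no-primary slide covers secondary binding to mouse tissue.

The weaker step is finding the lanes afterward. Hoechst is bound noncovalently to DNA, and PFA does not lock it in place. It should largely stay put in the intact slice, but a 10 µm section then goes through detergent, an overnight incubation and repeated washes. Dye can leach out and rebind to nuclei elsewhere, leaving faint or broadened bands. Your first image comes after all of that.

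Neither control tests this directly. Staurosporine will be obvious from its caspase signal even if its marker has faded, and the notch gives lane order without giving exact centers. Known spacing helps, but shrinkage and sectioning distort it. Vehicle and weakly active lanes would be hardest to place, so she could miss a real response with an offset strip, or inflate one by centering on a patch of spontaneous apoptosis.

I would have her follow your workflow with one addition, an early Hoechst image. She should slice, dose, wash, fix, cryoprotect and section as written, then tile the Hoechst channel at 10x on the dry sections before the first PBS rinse. She then blocks, stains, mounts and tiles both channels as planned. In Fiji, she aligns the two images by tissue outline, centers the equal strips using the early image, and scores positive area over tissue area blind. The tumor numbers, controls and notch stay the same. I am only moderately sure that staining would blur the lanes enough to matter, but a few minutes per slide protects positions she could not reliably recover later.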